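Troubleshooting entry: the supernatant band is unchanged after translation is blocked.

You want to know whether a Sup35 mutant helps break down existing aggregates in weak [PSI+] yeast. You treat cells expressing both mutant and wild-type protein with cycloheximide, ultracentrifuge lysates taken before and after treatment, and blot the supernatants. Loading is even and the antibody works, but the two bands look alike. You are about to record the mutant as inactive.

Scoring this mutant as inactive could discard a real positive, because it assumes that soluble Sup35 would otherwise have held steady. Aggregates keep capturing monomer after synthesis stops. In weak variants capture outpaces release, so the soluble pool normally falls. An unchanged band may mean that extra release has cancelled that entire fall.

1. Prepare strains carrying the same variant, one with two wild-type copies and one with a wild-type and a mutant copy. Match total expression.
2. Run a wild-type pilot to find when the decline is clear, starting at about 100 minutes.
3. Sample at least five log-phase cultures per strain. Split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104. Sample again at the chosen time.
4. Quantify supernatant Sup35, and measure total Sup35 in boiled lysate. Confirm that the supernatant signal is monomeric, since shrinking polymers may escape pelleting. Alternatively, measure gel entry after incubation in 2% SDS at 53°C.
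5. Calculate R = soluble after / soluble before for each culture and treatment.
6. Make the decisive comparisons. With cycloheximide alone, the mutant's R must exceed the wild-type R, although it need not exceed 1. Guanidine must also lower the mutant's R, restoring the decline. Require statistical support for both, and use wild type with guanidine to gauge the inhibitor's general effect.
7. Check the treatments on semi-denaturing agarose gels. Polymers should shrink with cycloheximide and be larger when guanidine is included.

The restored decline matters because it shows that the soluble protein can still be captured, which argues against simple failure to incorporate.

Before accepting a negative, try a higher mutant-to-wild-type ratio. Do not require curing or a change in colony color. A positive indicates enhanced resolubilization indirectly, without establishing its rate or net clearance. The evidence for this approach rests on one mutant and a kinetic model, so measure the baseline for every variant you use.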